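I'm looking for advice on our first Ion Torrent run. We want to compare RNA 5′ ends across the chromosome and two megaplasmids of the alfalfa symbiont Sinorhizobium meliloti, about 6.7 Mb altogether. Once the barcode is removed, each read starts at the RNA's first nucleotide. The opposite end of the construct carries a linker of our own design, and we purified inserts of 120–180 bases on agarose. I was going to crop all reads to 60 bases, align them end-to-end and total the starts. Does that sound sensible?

Find and remove your linker before cropping, and keep a record of every insert's length. Agarose purification can carry short inserts along whichever sequencer you use, so perhaps half of those 60-base reads could contain linker, which the instrument's software may not recognize. Your aligner would reject most of them, penalizing loci with short products.

Plot the linker's position to learn your actual fraction. Cut it off, leave the RNA's first base intact, and align these reads together with the linker-free ones. Take any failures through exact prefix matching, one base shorter each time, accepting the longest match. Try a floor of 15 bases, where 2G/4^k gives about 0.01 chance hits for genome size G and prefix length k, and test it on shuffled reads.

Then make separate strand-specific counts for full-length reads, linker-confirmed short inserts by length, and other prefixes, which may simply end at homopolymer errors. Weight reads with n best locations by 1/n. Compare the replicons within each class, since different loci may dominate each, and check that recovered ends fall at known starts.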